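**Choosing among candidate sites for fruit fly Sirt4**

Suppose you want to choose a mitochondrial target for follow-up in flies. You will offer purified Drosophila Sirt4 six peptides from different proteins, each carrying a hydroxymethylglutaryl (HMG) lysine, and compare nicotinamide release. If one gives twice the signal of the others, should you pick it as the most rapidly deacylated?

**Possible problem:** A twofold lead in nicotinamide need not be a lead in product. Purified Sirt4 acting on HMG-CPS1-Lys527, a good substrate, releases two to three times as much nicotinamide as the deacylated peptide found by mass spectrometry. The acetyl counterpart shows no such gap, and a blank without peptide cannot cancel it. Whether this carries over to your enzyme and sequences is unresolved, so neither equal yields nor a shared correction can be assumed.

**Where to start:** Pair the coupled assay with LC-MS for each candidate, keeping conditions identical. At 0 and 60 minutes, mix an aliquot 1:1 with 0.5% trifluoroacetic acid. Include an acetyl version in both assays to check that the methods agree in your hands. Because that control cannot expose unequal ionization of HMG peptides and their products, quantify each pair against standards and verify that the missing substrate appears as product.

**Decision:** Follow up the site that yields the most deacylated peptide within the linear part of the reaction, even if another gives more nicotinamide.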